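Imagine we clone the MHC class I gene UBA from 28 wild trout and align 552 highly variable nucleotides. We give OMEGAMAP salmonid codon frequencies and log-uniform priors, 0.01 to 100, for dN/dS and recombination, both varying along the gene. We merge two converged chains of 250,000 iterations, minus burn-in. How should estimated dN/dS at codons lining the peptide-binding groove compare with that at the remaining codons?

Groove residues determine which peptides UBA presents, so long-term balancing selection favours amino acid diversity there, while most other residues must preserve the fold.

Your priors could influence estimates where data are thin, particularly at nearly invariant codons. However, a log-uniform prior from 0.01 to 100 gives equal weight to values above and below one, and knows nothing about which codons line the groove. To create or erase the contrast, it would have to overwhelm the many substitutions in a highly variable alignment, which is unlikely. It will matter more for exact peak heights.

Recombination can mimic positive selection when a single tree is imposed, but OMEGAMAP estimates it jointly, so any remaining bias should be small relative to this contrast. If dN/dS varies in blocks, smoothing will spread some signal to neighbouring codons, softening the difference without reversing it.

You should see clearly higher dN/dS at groove-lining codons, with many above one and the strongest several times higher, against a background mostly below one. Expect exceptions, including conserved groove residues that anchor the peptide termini and a few elevated sites outside the groove.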